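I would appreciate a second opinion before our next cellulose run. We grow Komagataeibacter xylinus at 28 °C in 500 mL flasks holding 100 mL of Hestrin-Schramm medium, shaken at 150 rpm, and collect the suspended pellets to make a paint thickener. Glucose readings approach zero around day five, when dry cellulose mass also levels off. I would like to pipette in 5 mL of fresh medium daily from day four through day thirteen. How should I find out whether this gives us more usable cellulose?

The obvious first move is to add the medium and compare dry yields with unfed flasks, and that is the right move here.

Daily additions need extra care in static cultures intended to give one thick pellicle. There, even a feed about 1 mm deep can submerge the floating mat, and new mats form above it as unbonded sheets. Such cultures need the first pellicle anchored in mesh with roughly 1 mm openings at the initial liquid surface. Your flasks are shaken and your cellulose grows as suspended pellets. There is no surface mat to submerge, so you can feed directly without mesh.

1. Start at least three fed and three unfed flasks from the same inoculum. Keep flask shape, temperature and shaking speed identical, since these affect oxygen supply and growth.

2. Add 5 mL of sterile medium to each fed flask on days four through thirteen, returning it promptly to the shaker. Ten additions bring the nominal volume to 150 mL.

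3. Take small, equal samples from all flasks before feeding, and measure glucose and pH. These bacteria also turn glucose into gluconic acid, so disappearing sugar does not prove that cellulose is being made.

4. Harvest every flask on day fourteen. Filter the whole contents, because pellets are difficult to subsample evenly.

5. Remove cells with your usual alkali wash, rinse to neutral pH and record the drained mass. Set aside a weighed portion wet, dry the remainder to constant mass, and use its solids fraction to calculate the total dry cellulose.

6. Compare cellulose per flask and per gram of glucose supplied. The first tells you whether you made more, and the second tells you how efficiently you used the medium.

7. Homogenise the wet portions at equal solids content and compare their viscosities under the same conditions.

Adopt the feeding schedule if the gain clearly exceeds the variation between flasks and the product still thickens well enough for your paint.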